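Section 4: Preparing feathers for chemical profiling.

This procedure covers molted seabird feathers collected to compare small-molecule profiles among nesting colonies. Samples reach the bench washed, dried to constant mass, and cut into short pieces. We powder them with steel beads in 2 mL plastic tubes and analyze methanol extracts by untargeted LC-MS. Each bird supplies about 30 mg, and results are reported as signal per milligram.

1. Mill the pieces dry, because liquid hinders pulverization.
2. Keep methanol out of the milling tube. Extracting there saves powder, but bead-scratched plastic, whatever its grade, releases contaminants. These can suppress signals that blank filtering cannot restore.
3. Tap the dry powder into a clean, tared tube. Leave the beads, and do not scrape or rinse, since that carries contamination across.
4. Weigh the powder received, because losses vary between samples.
5. Add 1 mL of methanol to the clean tube and extract.
6. Divide intensities by the mass from step 4, so that powder left behind does not bias the results.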